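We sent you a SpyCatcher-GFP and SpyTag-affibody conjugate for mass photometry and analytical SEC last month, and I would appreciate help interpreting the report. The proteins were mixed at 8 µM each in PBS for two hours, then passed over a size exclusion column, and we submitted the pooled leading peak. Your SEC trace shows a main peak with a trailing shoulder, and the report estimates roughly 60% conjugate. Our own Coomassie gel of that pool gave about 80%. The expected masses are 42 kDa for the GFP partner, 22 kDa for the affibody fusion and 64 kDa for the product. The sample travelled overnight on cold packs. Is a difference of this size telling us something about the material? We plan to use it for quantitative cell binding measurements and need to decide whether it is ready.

The gap alone doesn't suggest damage, but I'd repurify before quantitative binding, because both results indicate unconjugated protein.

Coomassie roughly reports mass, SEC reports absorbance and mass photometry counts particles. An 80% mass fraction corresponds to about 72% of molecules if the remainder is GFP partner, or 58% if it is affibody fusion, so the figures may be compatible. Check which method gave the 60%, since mass photometry is near its lower limit at 42 kDa and generally misses 22 kDa.

The shoulder could be:

- Free GFP partner, most likely, because 42 and 64 kDa resolve poorly. It would absorb at 488 nm and run at 42 kDa on a gel, adding background and inflating your concentration estimate.
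- Free affibody fusion, which would run near 22 kDa. It matters more because it competes for receptors and weakens apparent affinity.
- Clipped conjugate, which would give new bands. This is less likely, and the covalent linkage itself should survive cold shipping.

Run a boiled gel of your retained pool beside both starting proteins and, if available, the shoulder fractions. For free GFP partner, add a 1.5-fold molar excess of affibody fusion, incubate overnight at 4 °C and repeat SEC on a Superdex 75, where the smaller partner separates more easily. Pool narrowly, aiming for at least 95% purity, and try anion exchange if the shoulder persists.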